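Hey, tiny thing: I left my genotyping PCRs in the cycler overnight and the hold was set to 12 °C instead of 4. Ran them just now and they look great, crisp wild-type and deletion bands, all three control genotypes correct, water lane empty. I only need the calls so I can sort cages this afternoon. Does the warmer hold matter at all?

No, it doesn't matter. PCR products are stable overnight at 12 °C, and many labs use that hold deliberately because it's easier on the cycler. With crisp bands, correct controls and an empty water lane, you can make your calls and sort the cages.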